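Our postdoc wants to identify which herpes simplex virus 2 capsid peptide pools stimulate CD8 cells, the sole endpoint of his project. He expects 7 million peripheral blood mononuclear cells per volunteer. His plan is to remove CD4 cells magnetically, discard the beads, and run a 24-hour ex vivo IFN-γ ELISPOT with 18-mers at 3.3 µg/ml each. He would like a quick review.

The plan is sound. Discarding beads wastes scarce blood when a sample is split to measure both CD4 and CD8 responses. There, plating both fractions of one anti-CD8 separation halves the requirement. He wants only CD8 responses, so his entire sample already serves that purpose, and bead-bound CD8 cells would give about the same counts. His dose is also right, as CD8 responses to long peptides can disappear at a tenth of it. He should go ahead with ordinary CD4 depletion.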